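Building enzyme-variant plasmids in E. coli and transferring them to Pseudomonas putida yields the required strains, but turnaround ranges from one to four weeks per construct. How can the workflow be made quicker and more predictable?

My best bet is that the spread comes from repeating failed steps, since a clean run takes about seven to ten days. Check the dates for your last ten constructs to see where the slow ones stalled.

- If cloning needs repeats, use one validated backbone batch with Golden Gate assembly or synthetic fragments. Build variants in parallel and send two clones each for whole-plasmid sequencing.
- If transfer is erratic, standardise electroporation. Wash an overnight culture three times in 300 mM sucrose at room temperature, pulse 100 µL of concentrated cells with 100 ng plasmid at 2.5 kV in a 2 mm cuvette, and recover for two hours at 30°C. Triparental mating is the fallback.
- If particular variants repeatedly give no colonies, small colonies or mutations, suspect toxicity and use a tightly controlled promoter, such as the rhamnose system. Constitutively expressed feedback-resistant enzymes, for example, can fail in E. coli even when the wild type clones. If you must keep the promoter, try electroporating the desalted assembly straight into P. putida and sequence it from there.

Include an empty vector in every transfer. If it also fails, look at the cells or plates, and if it works, look at the construct or its prep. Select with kanamycin or gentamicin, since P. putida tolerates ampicillin and chloramphenicol.

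The easiest saving is to electroporate on the day you miniprep, while sequencing runs, then discard the incorrect clones. A fixed weekly batch makes this predictable. Routinely transforming assemblies directly into P. putida can save another two days, but yields fewer colonies, so pilot it first.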